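Plate feeding assays are meant to show whether bacteria need a receptor to take iron from transferrin. Yet with barely enough chelator to suppress background growth, receptor mutants thrive, probably because another transporter collects released iron. Growth reveals that a nutrient arrived, without revealing how.

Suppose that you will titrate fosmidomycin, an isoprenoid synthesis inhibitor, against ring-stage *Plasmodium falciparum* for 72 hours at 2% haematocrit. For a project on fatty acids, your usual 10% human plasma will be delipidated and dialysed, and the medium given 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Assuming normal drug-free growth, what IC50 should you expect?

Again, growth is the only witness to a blocked supply, so any other source will soften the block.

| Part | Iron assay | Parasite assay |
|---|---|---|
| Disabled route | Receptor | Isoprenoid synthesis |
| Alternative | Second transporter | Salvage of external prenols |
| What restricts it | More chelator | Delipidation |

Your usual IC50 will therefore be too high a guide. Even 10% plasma holds enough salvageable lipid, probably geranylgeraniol, to protect parasites, and fatty acids and cholesterol cannot replace it. Expect roughly a threefold fall, an empirical estimate with limited support.

Centre twofold dilutions on one third of the usual IC50, spanning sixteenfold each way, and run the same donor's whole plasma alongside. Whereas enough chelator closes the bacterial bypass, delipidation only narrows this one. Treat neither this medium nor lipid-rich albumin as a salvage-free baseline.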